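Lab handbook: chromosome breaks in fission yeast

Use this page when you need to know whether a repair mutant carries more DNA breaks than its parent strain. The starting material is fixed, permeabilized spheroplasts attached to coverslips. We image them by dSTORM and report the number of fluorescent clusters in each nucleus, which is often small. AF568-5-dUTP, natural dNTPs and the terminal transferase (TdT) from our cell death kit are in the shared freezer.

1. Make 100 µL of TdT buffer per coverslip with 50 µM AF568-5-dUTP, 10 µM total dNTPs and about 4 µL of kit enzyme. Keep the dye in excess, because TdT seems to add natural nucleotides much faster. Apoptosis mixes rich in dNTPs can therefore produce dye-free tails, which go uncounted.
2. Leave for 12 hours at 37 °C in a dark, well-humidified box. The customary hour gives slow dye addition too little time.
3. Wash three times in PBS and block for 30 minutes to limit background in any later antibody staining.
4. Before comparing strains, vary time and dNTP concentration on equally damaged spheroplasts. Adopt conditions where background-subtracted counts plateau and a no-TdT coverslip stays low. This matters because the recipe rests on one laboratory's qualitative tuning, and reading 10 µM as the total is only a starting assumption.
5. Confirm that induced breaks increase overlap with Ku or Mre11, relative to randomized cluster positions, whereas fork stalling alone does not. TdT also labels other free 3′ ends.
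6. Report relative counts, since absolute detection efficiency is unknown.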